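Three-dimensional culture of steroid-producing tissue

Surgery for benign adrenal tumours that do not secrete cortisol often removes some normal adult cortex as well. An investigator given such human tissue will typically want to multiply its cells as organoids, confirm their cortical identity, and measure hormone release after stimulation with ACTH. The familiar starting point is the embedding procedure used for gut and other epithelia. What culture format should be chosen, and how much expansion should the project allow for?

Adult human adrenocortical cells are an exception to epithelial practice. Matrigel embedding produces adherent growth, and only a minority of cells come through passaging. In suspension, the cells organise themselves into organoids that can be subcultured and secrete cortisol. Adhesion is discouraged by coating 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, then washing twice with PBS. Each well receives 30,000 cells in growth factor medium. Multiplication is brisk for about three passages and much slower thereafter. Start the culture without matrix, and complete its expansion by the third passage.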